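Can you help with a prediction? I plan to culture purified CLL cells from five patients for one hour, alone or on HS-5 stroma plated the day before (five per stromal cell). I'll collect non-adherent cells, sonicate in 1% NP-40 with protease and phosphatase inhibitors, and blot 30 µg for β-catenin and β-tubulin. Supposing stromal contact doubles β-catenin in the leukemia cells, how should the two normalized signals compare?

The main thing to weigh is stromal carryover, because HS-5 cells are much larger than CLL cells and probably richer in β-catenin. As a rough estimate, if 1% detached and each held ten times the protein of a CLL cell, they would supply about 2% of your lysate. With ten times as much β-catenin relative to tubulin, they would add about a fifth of the baseline signal. Mimicking a doubling would then take around 5% detachment. That is unlikely from a layer attached overnight and exposed for just one hour, provided you rinse off floaters beforehand and collect gently. Patients with barely detectable baseline β-catenin would be most vulnerable, and a stroma-only well collected identically would show the size of the contribution.

Collecting non-adherent cells also leaves behind those bound most firmly, which could dilute a contact-dependent response. If only half the recovered cells had responded, you would see 1.5-fold. However, at five per stromal cell, most CLL cells can settle onto the stroma, and many make loose contacts and come away on collection. I would expect some attenuation at most, rather than loss of the effect. Keep the medium shallow so they settle promptly.

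Expect the β-catenin/β-tubulin signal from cocultured cells to be roughly twice that from the same patient's cells cultured alone. Sonication in NP-40 should recover β-catenin comparably from both, and tubulin should change little in an hour. Baselines may differ considerably among the five patients, so express each coculture value relative to its own control, using exposures within the linear range.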